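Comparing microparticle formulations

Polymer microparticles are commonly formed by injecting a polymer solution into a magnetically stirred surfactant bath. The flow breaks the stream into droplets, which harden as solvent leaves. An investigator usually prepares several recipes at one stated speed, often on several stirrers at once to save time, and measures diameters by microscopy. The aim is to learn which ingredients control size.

The stirrer belongs in the experimental design. Changing models at an unchanged setting can alter mean diameter by about a third, which may exceed the effect of doubling an already adequate surfactant concentration. Replication on one machine merely reproduces its bias. Likewise, although diameter scales approximately as 1/rpm, finding the implied speed mismatch unbelievable does not establish equal agitation.

Wherever possible, use a single stirrer, vessel, bar and needle. Characterize a reference recipe with three independent batches and at least 200 particles, and remake it after any equipment change. When two stirrers are necessary, prepare every recipe on both and fit log(mean diameter) = formulation + stirrer + interaction, with batches as replicates. Look for the formulation effect within each instrument, reporting separate values where they differ. If recipes have already been divided between machines, repeat at least one on the other machine before assigning a cause.

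This bias is thinly documented, so its size and direction must be measured locally. It should matter less where a homogenizer or microfluidic junction forms the droplets.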